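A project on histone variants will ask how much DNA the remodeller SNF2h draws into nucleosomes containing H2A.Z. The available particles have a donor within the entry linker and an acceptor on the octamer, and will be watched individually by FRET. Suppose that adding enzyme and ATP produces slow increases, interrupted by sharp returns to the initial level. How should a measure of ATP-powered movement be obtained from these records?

Begin with what the instrument senses. Transfer efficiency is E = 1/[1 + (r/R₀)⁶], where r is the dye separation and R₀ is the Förster distance. Anything that shortens r raises E, whether or not it consumes ATP.

Binding can therefore imitate a motor. For human CHD4 on Widom 601 mononucleosomes in vitro, binding supplies around half the entry-side increase, with sharp returns about as frequent as under ATP. An internal AF555 placed 9 bp outside the core also reduces sliding. Extension to SNF2h and variant particles is not established, and outcomes differ between laboratories, so each term below must be measured on your own construct.

Define an increase as A = E(peak) − E(start). With ATP, it contains whatever happens without hydrolysis plus whatever hydrolysis adds:

A(ATP) = A(no hydrolysis) + X

Nucleosomes alone cannot supply the first term on the right, because nothing is bound to them. Obtain it from matched recordings with SNF2h only and with SNF2h plus non-hydrolysable AMP-PNP. This gives two differences:

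X₁ = A(ATP) − A(enzyme only)

X₂ = A(ATP) − A(AMP-PNP)

Hydrolysis earns credit only for the increase that survives both subtractions. This is the central correction. A sharp return likewise shows only that E has recovered its initial value, so it cannot by itself establish reversal or distance travelled.

Every term so far comes from labelled DNA, so none reveals whether the label hinders movement. For that, remodel matched particles with and without the donor, run them together on a native gel and apply the same stain. Repeatably poorer sliding with the donor indicates interference.

Finally, productive sliding requires DNA to emerge on the far side. Follow this separately with a donor on an exit end lacking any linker. With CHD4, E falls there on sliding and is unaffected by binding, which an SNF2h-only recording will check here. Use that construct to report exit, and use X₁ and X₂, accompanied by the gel, to report entry.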